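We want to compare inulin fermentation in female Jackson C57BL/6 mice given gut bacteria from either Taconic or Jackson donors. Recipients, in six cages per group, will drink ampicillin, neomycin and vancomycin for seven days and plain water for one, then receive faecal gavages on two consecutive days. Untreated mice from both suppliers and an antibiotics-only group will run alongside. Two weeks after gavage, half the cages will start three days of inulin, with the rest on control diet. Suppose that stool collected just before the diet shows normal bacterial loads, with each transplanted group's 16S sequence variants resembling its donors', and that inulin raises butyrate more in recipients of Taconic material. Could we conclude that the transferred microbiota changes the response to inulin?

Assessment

One day on plain water is a short washout, so could leftover antibiotic kill the incoming bacteria? Oral vancomycin and neomycin are poorly absorbed, and some may linger in an enlarged caecum at the first gavage. But gut contents turn over in hours, the second gavage comes a day later, and the outcome is checked directly. If carryover had wrecked the transfer, I would not expect normal loads and donor-like sequence variants two weeks afterwards.

Might the original Jackson community grow back and displace the graft? Survivors will certainly compete with it, yet the stool is sampled just before the diet, when composition matters, and the Taconic recipients still resemble their donors. Wholesale reversion during the next three days is unlikely, and shifts caused by inulin itself are part of the response being tested.

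Could the hosts still be recovering in a way that alters butyrate? Antibiotics change how the colonic lining consumes it, and measured levels reflect both production and uptake. However, both recipient groups share the same supplier, sex, antibiotics and gavage schedule, so that history cannot by itself explain a difference between them. Any host change caused by the donor material is still an effect of the transfer. The untreated and antibiotics-only groups show the baseline and unaided recovery.

What about cage mates exchanging microbes by eating faeces? That makes the cage the experimental unit, and six per group gives three for each combination of donor and diet. Twelve recipient cages leave eight degrees of freedom for testing whether the inulin effect differs by donor. This is modest power, but it is real replication, and the concurrent control diet accounts for baseline differences and drift.

Yes, taking the larger rise to hold across cages, I am fairly confident you could conclude that the transferred microbiota changes the butyrate response to inulin. The design and the stool results cover the plausible alternatives, so go ahead as planned.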